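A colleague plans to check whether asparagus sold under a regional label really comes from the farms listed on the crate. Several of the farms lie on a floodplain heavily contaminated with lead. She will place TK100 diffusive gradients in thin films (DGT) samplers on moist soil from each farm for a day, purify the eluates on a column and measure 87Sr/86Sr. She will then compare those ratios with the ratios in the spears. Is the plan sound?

The lead in these fields might give a reviewer pause, since TK100 reads about three to ten times more Pb than Chelex in heavily contaminated soil. Someone estimating Pb resupply should therefore start with Chelex, and test both resins in a known Pb solution before blaming TK100 for a difference.

Her comparison, however, rests entirely on Sr isotope ratios. After column purification, TK100 ratios match those of plants and soil extracts whatever the Pb reading does. Chelex would also collect far less Sr. She should go ahead with TK100 as planned.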